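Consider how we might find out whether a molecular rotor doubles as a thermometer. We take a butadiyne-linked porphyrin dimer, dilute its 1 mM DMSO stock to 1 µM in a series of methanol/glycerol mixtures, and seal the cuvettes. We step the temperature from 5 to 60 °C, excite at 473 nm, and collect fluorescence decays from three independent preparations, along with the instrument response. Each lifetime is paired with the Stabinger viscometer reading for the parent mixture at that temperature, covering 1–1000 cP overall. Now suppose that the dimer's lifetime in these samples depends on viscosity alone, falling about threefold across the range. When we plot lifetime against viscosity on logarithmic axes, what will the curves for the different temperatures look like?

If lifetime depends only on viscosity, temperature can only slide a sample along one curve. So I need to ask whether the viscosity I plot could differ from the viscosity the dye experiences, by enough to pull the curves apart.

First I want the sensitivity. A threefold change in lifetime over a thousandfold range of viscosity gives an average logarithmic slope of about −0.16. To displace a lifetime by even 3%, I would need a viscosity error of roughly 20%.

The cuvettes contain DMSO that the parent mixtures lack, and glycerol is easily thinned. But going from 1 mM to 1 µM adds only 0.1% by volume. With DMSO at about 2 cP and the thickest mixture at 1000 cP, a rough logarithmic mixing rule gives 0.001 × ln(500), or a 0.6% fall in viscosity. That shifts the lifetime by about 0.1%. Even if I have underestimated it severalfold, it stays below ordinary fitting precision.

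I also wonder about a temperature mismatch between the cuvette and the viscometer. Glycerol-rich mixtures change viscosity by roughly 5–10% per degree, so half a degree costs less than 1% in lifetime. I would need an error of two degrees or more to see much, which is unlikely with equilibrated samples. Sealing the cuvettes also keeps methanol loss and water uptake small during heating.

I therefore expect the curves for all temperatures to collapse onto one descending master curve, with the lifetime about three times shorter at 1000 cP than at 1 cP. Its average slope will be about −0.16, although it need not be straight and may flatten at the ends. Each temperature will cover its own overlapping stretch, with warmer series lying toward lower viscosities and longer lifetimes. Equal viscosities will give equal lifetimes, so this readout is a viscometer with no independent response to temperature.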